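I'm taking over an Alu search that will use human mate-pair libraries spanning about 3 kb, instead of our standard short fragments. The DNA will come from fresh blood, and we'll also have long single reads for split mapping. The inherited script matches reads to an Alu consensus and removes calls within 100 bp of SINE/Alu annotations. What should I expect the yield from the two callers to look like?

Insertions acquired in cell culture needn't trouble me, because this is fresh blood. More important is that I'm lengthening the measurement while leaving its exclusion zone alone. A known object can produce a false signal as far away as the measurement reaches. And a zone drawn around one named class never covers similar objects catalogued elsewhere.

With short fragments, ordinary pairs in the tails of the length distribution already imply false insertions hundreds of bases from reference Alus. With mate pairs I suspect that this will stretch to kilobases, giving a large excess that I could misread as better sensitivity. Either caller may also report a few 7SL RNA genes or pseudogenes, since Alu descends from 7SL and the script ignores the srpRNA class.

I'll first exclude everything within 200 bp of a 7SLRNA annotation. Pair-only calls will get an Alu pad of one library fragment length, so at least 3 kb here. Alus are so frequent that this will hide much of the genome, and I should expect a modest usable yield from pairs. That makes it essential to exempt calls with uniquely anchored long split reads from the wide pad. Neither width is established for mate pairs, so I'll plot call density against distance to Alu and 7SL for each caller, extend each pad until any excess ends, and count the known insertions that it costs.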